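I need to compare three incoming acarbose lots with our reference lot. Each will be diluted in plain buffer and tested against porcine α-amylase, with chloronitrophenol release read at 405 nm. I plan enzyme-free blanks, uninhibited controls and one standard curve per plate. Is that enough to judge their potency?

The usual first choice is to compare blank-corrected dose-response curves, and here it is right. Extra standards and calorimetry become relevant with plant pigment preparations such as black carrot, which in some labs look inactive by absorbance yet inhibit at a higher dose when heat is measured. Your test solutions contain only acarbose and buffer.

Run replicate dilutions of all four lots, subtract the blanks, and convert the initial slopes with that plate's standard curve. Fit each IC50, and accept the lots that fall within your normal tolerance of the reference.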